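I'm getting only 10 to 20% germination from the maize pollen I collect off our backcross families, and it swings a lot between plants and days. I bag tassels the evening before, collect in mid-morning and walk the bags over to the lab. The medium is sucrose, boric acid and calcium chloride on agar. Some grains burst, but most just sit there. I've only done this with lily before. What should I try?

My best bet is that the pollen is dying before it reaches the plate. Maize dries out far faster than lily and can die within an hour or two in a warm bag, and overnight bags also hold yesterday's dead grains. Shake the tassel clean early, collect fresh shed for a few minutes, and dust it thinly onto plates right beside the plant. Good grains are round and creamy, while dried ones are yellower and dimpled.

Next comes the medium. A reasonable start is 12 to 15% sucrose, 0.01% boric acid, 0.03% calcium chloride and 0.7% agar. Try 10, 15 and 20% sucrose with one fresh sample, since genotypes differ. Widespread bursting usually calls for more sucrose, while plump, inactive grains may need less. Keep plates lidded at about 25°C, with no surface liquid, and score 200 grains after one to two hours.

To separate the causes in one morning, plate a reliable inbred both in the field and after your usual routine. If field plating wins, it's handling, and if both are poor, work on the medium. Around 60 to 80% is a realistic target, though hot weather will lower it.

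Include that inbred every day. If particular plants stay low while it does well, check their pollen with iodine for empty grains, since your families could be segregating for partial sterility.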